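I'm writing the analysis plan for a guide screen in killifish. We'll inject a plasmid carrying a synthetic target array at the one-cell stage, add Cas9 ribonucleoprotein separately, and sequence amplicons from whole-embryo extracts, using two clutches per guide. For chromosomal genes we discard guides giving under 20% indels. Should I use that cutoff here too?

Before choosing a cutoff, ask whether everything in your denominator can respond. If only a minority can, even a drastic change in it barely shifts the total. Biochemists see this with the kinase Akt, which alters the few protein complexes that it binds while the bulk looks undisturbed.

Your denominator includes cytoplasmic plasmid. In zebrafish this probably remains unedited and can mask nuclear indels. Killifish may do the same, in which case your cutoff would throw away good guides. Lowering it would be guesswork, since the nuclear share is unknown.

I would extract DNA from isolated nuclei. Adapt the zebrafish method: use twice your genomic Cas9 dose, homogenise cold, pellet, and spin the resuspended material twice through 1 M sucrose, for 8 minutes at 5,000 × g. Pilot it with a plasmid carrying the target of a proven guide. If dilution is occurring, nuclei should show more editing than the saved supernatant. Then set your threshold relative to that guide's nuclear plasmid value, at equal doses.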